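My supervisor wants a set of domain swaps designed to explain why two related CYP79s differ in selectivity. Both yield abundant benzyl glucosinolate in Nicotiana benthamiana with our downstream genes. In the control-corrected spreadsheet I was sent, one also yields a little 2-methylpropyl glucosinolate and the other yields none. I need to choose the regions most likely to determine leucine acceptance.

Most people would start by aligning the proteins, but I first need to know that the difference is real. Active CYP79s can suppress the leaf's background, so the corrected zero may conceal leucine use. I will recover the unsubtracted values and rerun both enzymes at equal doses beside no-CYP79 and phenylalanine-using CYP79A2 controls. That also tests suppression, for which evidence is scant. If CYP79A2 clears the peak and my supposed negative retains it, both may accept leucine. Profiles depend on downstream genes, so I will try both core pathways before designing swaps.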